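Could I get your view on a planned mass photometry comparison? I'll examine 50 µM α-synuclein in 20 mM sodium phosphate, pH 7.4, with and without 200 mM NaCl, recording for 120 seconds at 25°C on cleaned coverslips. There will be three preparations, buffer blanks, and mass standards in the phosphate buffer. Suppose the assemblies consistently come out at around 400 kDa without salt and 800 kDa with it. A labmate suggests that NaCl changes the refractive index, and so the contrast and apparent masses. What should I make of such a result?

I'd take it that the assemblies you detect are about twice as massive with salt. Let me put rough numbers on your labmate's idea. Adding 200 mM NaCl raises the refractive index by about 0.002. Contrast depends on the index difference between protein and solution, which is roughly 0.15 to 0.25, so that gap shrinks by around 1%. Allowing for the small change in coverslip reflection, I'd expect a calibration error of a few percent at most, or a few tens of kilodaltons at 800 kDa. That comes nowhere near a doubling. Your phosphate-buffer standards are adequate for this comparison, and I'd report the shift from approximately 400 to 800 kDa.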